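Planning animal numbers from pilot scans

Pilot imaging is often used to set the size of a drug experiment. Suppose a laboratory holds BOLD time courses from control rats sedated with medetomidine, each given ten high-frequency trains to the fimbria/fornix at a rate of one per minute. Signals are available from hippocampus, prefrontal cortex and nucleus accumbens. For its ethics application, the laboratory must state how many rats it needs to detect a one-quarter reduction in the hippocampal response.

The overall pilot mean and standard deviation may describe a mixture. Identical stimulation produces a prolonged first hippocampal response, probably reflecting afterdischarges, in only about half of sessions. These sessions have larger late hippocampal responses and sometimes weaker prefrontal ones, so neither omitting the first train nor correcting baselines makes the animals equivalent. Separate the states before calculating numbers.

1. Divide each hippocampal trace by its initial baseline. Avoid filters that erase sustained elevations.

2. Plot first-response recovery times and place a cutoff between the two clusters. Do not split a uniform set. In the main experiment, classify every scan afresh, blind to treatment.

3. Give every region its session's hippocampal label.

4. Calculate responses as 100 × (signal / baseline − 1), taking the preceding 12 seconds as baseline. Average trains five to ten per animal and inspect the first separately. With other spacings, find where responses level off.

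5. Estimate each state's mean and standard deviation, s. Check that splitting reduces the spread after the first train and that borderline sessions do not determine the estimates.

6. For 80% power at a two-sided 5% level, allow roughly n = 16 × (s / Δ)² + 1 rats per treatment within a state, where Δ is a quarter of that state's mean. Enrol about 2n per treatment, plus a margin for uneven splits.

7. Specify amplitude ~ treatment × state as the analysis, with one value per animal and region, and compare time to peak as well. If only the afterdischarge class is large enough, confine the analysis and conclusions to it.

8. Commit to reporting state counts and the all-animal comparison. Pooling shifts the difference by (p1 − p2) × D, where p1 and p2 are the groups' afterdischarge fractions and D is the amplitude gap between states. However, a drug that changes those fractions is a finding in itself and can bias within-state comparisons.

This approach rests on small groups under medetomidine and an indirect marker. Verify afterdischarges electrophysiologically where feasible.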